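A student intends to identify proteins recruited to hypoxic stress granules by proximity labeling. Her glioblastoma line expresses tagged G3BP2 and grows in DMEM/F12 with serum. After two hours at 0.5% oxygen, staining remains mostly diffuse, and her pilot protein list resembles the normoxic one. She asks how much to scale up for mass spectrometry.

Pyruvate in culture medium can prevent granule assembly during acute hypoxia, and DMEM/F12 contains it.

1. Would more cells help? Probably not, because she would mainly label more neighbors of diffuse G3BP2.

2. What should she change? An hour before hypoxia, she should rinse and feed with pyruvate-free, high-glucose DMEM plus glutamine, keeping her serum. Labeling must finish before reoxygenation dissolves the granules.

3. When should she scale up? She should wait until imaging confirms hypoxia-dependent granules. Since few lines have been examined, she should also test whether returning 1 mM pyruvate suppresses them.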